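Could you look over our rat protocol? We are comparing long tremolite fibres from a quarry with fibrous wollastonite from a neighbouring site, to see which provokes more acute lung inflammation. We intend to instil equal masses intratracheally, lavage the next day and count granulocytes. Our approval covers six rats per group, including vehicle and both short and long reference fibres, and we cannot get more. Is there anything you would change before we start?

Yes, I would reserve one lung from each rat for sections. Heavily inflamed, congested regions may release few cells into saline, so counts alone could put your two minerals in the wrong order. That concern comes from limited mouse evidence, and the mechanism is unproven, but your own tissue will show whether the readouts diverge.

At necropsy, tie off the same side in every animal. Lavage the other with a volume suited to a single rat lung, and note how much returns. Instil the reserved side with 10% formalin and stain sections from all its lobes with haematoxylin and eosin. Have a blinded reader grade infiltrates, early granulomas and interstitial thickening against preset criteria, including around airways and vessels.

Declare one mineral milder only if grades and granulocyte totals support the same order. Extensive lesions alongside an unremarkable count probably mean an undercount, so report a tie or no decision, with both results. Good fluid return does not rule this out. Your long reference should be positive by both measures, and if lavage misses it, distrust lavage for ranking the quarry samples.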